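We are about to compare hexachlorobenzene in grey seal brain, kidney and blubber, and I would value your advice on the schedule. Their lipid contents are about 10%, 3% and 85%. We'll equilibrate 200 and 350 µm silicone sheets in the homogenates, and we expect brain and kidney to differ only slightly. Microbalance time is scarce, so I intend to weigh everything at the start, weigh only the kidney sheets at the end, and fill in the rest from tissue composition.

What stands out is that your brain sheets would never be reweighed. Their composition suggests about three times kidney's lipid uptake, yet something nearer half is more likely. Uptake is specific to the organ and does not scale with fat. Absorbed lipid adds hexachlorobenzene to the extract, so it does need correcting, but your estimate would push brain roughly a quarter too low. Even copying kidney's gain unchanged could distort a slight contrast.

Book enough balance time for every sheet. At 4 °C, give blubber two to three days. Give brain and kidney seven to nine, moving the sheets eight to ten times a day. Then wipe, briefly water-rinse, dry and weigh each piece.

Its true polymer concentration is estimated by A / [m(1 + Kf)], with blank-corrected amount A, starting mass m and its own fractional gain f. For K, use hexachlorobenzene's lipid/silicone partition coefficient, falling back on 23.

The brain–kidney pattern is not firmly established, so include replicates and weighing blanks. Make sure both thicknesses agree after correction, then compare organs seal by seal.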